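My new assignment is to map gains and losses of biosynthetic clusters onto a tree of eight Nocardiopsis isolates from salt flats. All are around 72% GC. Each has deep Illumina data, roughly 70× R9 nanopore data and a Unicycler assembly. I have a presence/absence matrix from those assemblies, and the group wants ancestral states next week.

Every inferred loss depends on the zeros being real. At this GC, Unicycler can inherit Illumina gaps spanning whole clusters, which my tree would mistake for evolution. Before reconstructing anything, I'll assemble each isolate from nanopore reads only, correct it with Illumina, and match clusters between versions by nucleotide alignment. A zero survives only when that assembly and raw long reads mapped to a carrier both support it. Unresolved cells become unknowns. Reports from other labs are mixed, so I'll check each isolate before assuming that its hybrid is incomplete.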